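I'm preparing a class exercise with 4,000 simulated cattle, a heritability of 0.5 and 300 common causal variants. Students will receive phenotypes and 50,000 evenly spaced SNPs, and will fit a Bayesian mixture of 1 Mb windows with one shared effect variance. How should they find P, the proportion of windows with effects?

With more predictors than observations, I first ask whether irrelevant groups could pass for relevant ones. That probably requires enough predictors in each group to mimic residual noise. At 600,000 SNPs, a herd of this size yields a P near one even when the truth is about a tenth.

Your students will have only about twenty SNPs per window, however. At that density, with your record count, genetic architecture and shared variance, direct estimation recovers P.

Have them use the whole panel and a uniform prior. Each SNP in an included window of m markers gets inclusion probability min(1, 10/m). At every iteration they should draw P from Beta(1 + w, 1 + W − w), where w of the W windows are currently included, and then report its posterior mean and credible interval.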